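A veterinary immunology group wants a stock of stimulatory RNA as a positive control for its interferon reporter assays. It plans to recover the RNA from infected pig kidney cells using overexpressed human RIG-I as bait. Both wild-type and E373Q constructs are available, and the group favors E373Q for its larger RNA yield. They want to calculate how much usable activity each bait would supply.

Suppose a unit of wild-type bait recovers RNA mass M, containing stimulatory mass V. The mutant recovers Y × M, containing f × V. Its relative activity per nanogram is then

A = (fV / YM) / (V / M) = f / Y.

The familiar estimate, A = 1/Y, silently sets f to one. But bait is limited, and protein occupied by host RNA is unavailable for viral RNA. E373Q lacks the hydrolysis that clears RIG-I from host duplexes, so f can approach zero even while yield rises. The group should choose wild type and expect the mutant's larger harvest to be essentially inactive.

To estimate f, transfect equal masses, subtract the signal from infected-cell control pulldowns, and obtain A from a wild-type dilution curve. Then f = A × Y. An undetectable response gives only a ceiling on f.

This reasoning rests on overexpression in human cells, and the competition is inferred. A small pig-cell pilot, with viral RNA measured in lysates and eluates, should precede making the stock.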